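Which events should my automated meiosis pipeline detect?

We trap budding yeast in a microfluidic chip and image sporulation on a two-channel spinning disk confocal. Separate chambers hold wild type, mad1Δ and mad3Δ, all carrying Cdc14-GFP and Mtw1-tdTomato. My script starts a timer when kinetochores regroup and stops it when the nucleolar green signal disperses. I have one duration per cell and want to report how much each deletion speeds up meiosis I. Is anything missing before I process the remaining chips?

The most important change is the event that stops your timer. In mad1Δ, as in mad2Δ, Cdc14 often leaves the nucleolus before the kinetochores have split at metaphase I. Your script can detect release perfectly and still call anaphase too early, overstating the acceleration. Bulk loss of the cohesin Rec8 is the better endpoint.

You also need two durations per cell. These mutants reach metaphase I slowly and then leave it quickly, so the effects offset each other in a total.

1. Build all three genotypes with Rec8-GFP and Mtw1-tdTomato. Keep Cdc14-GFP in separate strains, since the green signals would overlap.
2. Detect t0, prophase exit, when dispersed kinetochores gather into one cluster.
3. Detect t1, metaphase I entry, when that cluster becomes two.
4. Detect t2, anaphase I onset, at the first frame of a sharp, lasting fall in Rec8. Do not require zero signal, because a pool near the centromeres survives until meiosis II.
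5. Tune the threshold against poleward separation in pilot movies of every genotype, then freeze one rule for all chambers.
6. Export t1 − t0, t2 − t1 and t2 − t0.
7. From your existing movies, plot release time minus splitting time for each cell. Negative values show reversed order. Do not let a quality filter discard them, as that would selectively remove affected mutants.

Keep the mad3Δ chamber. That deletion shortens metaphase while preserving event order, so effects absent from it should not be put down to checkpoint loss. It does have its own defect in chromosome association with the spindle.

The cause of the reversal is unresolved, and there is no established offset for converting Cdc14 times into Rec8 times. You can estimate the gap in your own strains by timing both against a shared landmark such as splitting.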